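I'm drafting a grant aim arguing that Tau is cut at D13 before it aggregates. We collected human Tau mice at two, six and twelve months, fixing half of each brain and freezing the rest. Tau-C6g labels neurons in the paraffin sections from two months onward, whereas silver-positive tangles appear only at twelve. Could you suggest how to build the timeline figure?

Your early time point needs different evidence, because this antibody gives paraffin staining whether or not the mouse carries its epitope. Build the figure from denaturing Tau-C6g blots of the frozen halves. Include Caspase-6-treated recombinant human Tau as the positive reference, with untreated protein and age-matched wild-type brain as negatives. Mark cleavage at any age showing a band of Tau's size that is absent from both negatives. Label other ages "undetermined", since brain-derived Tau can be cut and still go undetected. A band before twelve months would support your proposed order, but blank lanes cannot refute it.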